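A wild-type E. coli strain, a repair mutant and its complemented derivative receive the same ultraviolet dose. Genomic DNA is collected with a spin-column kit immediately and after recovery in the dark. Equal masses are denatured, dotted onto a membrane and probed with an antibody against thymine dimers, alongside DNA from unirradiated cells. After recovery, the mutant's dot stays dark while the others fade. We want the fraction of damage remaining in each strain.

Begin with what makes a dot. Within the linear range, its intensity is

S = aT + bR + B,

where T is the amount of target, R is copurified double-stranded RNA, a and b are the antibody's responses to each, and B is background.

When the target is a DNA:RNA hybrid and the antibody is S9.6, b is appreciable. R can also increase in a mutant and decrease on rescue, so genetics cannot separate the two terms. One must eliminate R with RNase III and obtain aT from the additional loss with RNase H.

The antibody in this experiment, however, recognizes a photoproduct in DNA. RNA duplexes do not present that target, so b is effectively zero, and no extra digestion is called for. The expression reduces to S = aT + B.

Unirradiated DNA supplies B. Dividing the corrected late signal by the corrected initial signal cancels a:

Fraction remaining = (S after recovery − B) / (S immediately after exposure − B).

Calculate this for each strain, allowing for dilution by any new DNA synthesis. The ordinary interpretation holds: a larger fraction indicates slower repair.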